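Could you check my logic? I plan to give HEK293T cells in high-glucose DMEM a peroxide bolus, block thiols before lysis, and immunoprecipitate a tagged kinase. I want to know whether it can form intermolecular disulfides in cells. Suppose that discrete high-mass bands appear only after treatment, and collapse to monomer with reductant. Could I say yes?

You could. I did pause over the medium, because cells bring their feeding history into an assay, and it can change how they respond. Plentiful glucose can all but abolish peroxide-induced p53 complexes in this line, probably by supporting the systems that remove disulfides. Someone with an empty lane would need to grow and treat cells in low glucose before calling a protein resistant.

To mislead you, though, that effect would have to hide your bands, and you are supposing that you can see them. They may be fainter than they could be, but your question doesn't depend on their strength. Keep your medium, run treated and untreated samples with and without reductant, and report that the kinase forms peroxide-induced disulfide complexes under those conditions.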